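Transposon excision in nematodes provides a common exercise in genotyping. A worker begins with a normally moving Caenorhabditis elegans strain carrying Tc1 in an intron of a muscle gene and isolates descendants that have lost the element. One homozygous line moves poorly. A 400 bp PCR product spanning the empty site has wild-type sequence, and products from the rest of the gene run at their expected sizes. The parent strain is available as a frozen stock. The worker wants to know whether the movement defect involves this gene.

The customary approach accepts the clean junction and assigns the defect to another locus, but it leaves most of the gene unread. An agarose gel cannot reveal the loss of two bases from a typical amplicon, although that is enough to shift a reading frame. In Drosophila, P-element excision lines can carry such small indels 1–2 kb from an intact site. The evidence is sparse, the link to repair is inferred, and Tc1 may behave differently, so examine the worm locus directly.

1. Prepare DNA from the mutant, the thawed parent and the background strain.
2. Amplify overlapping fragments extending at least 2 kb each way, and farther as needed to include the promoter and whole transcript.
3. Sequence all fragments, regardless of band size.
4. Retain every change found only in the mutant, coding or otherwise, and confirm it in a separate reaction. Comparison with the reference alone would confuse inherited variants with new ones.

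Finally, test complementation against an established allele and attempt transgenic rescue. If the defect maps to the gene but no change is found, extend the sequenced interval.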